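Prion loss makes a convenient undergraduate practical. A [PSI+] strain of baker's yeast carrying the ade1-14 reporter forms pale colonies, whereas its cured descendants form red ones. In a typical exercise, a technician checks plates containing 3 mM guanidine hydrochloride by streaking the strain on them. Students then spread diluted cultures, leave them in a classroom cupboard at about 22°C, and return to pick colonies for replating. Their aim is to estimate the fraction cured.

Each cured colony arises through repeated division, which dilutes prion seeds while guanidine prevents Hsp104 from making more. Anything that halts division therefore halts curing. Although 3 mM scarcely affects growth at 30°C, it can delay or abolish colony formation in a 22°C cupboard. The technician's check may miss this, because streaks are less inhibited than dilute inocula.

The simplest remedy is a 30°C incubator. Where none is available, rehearse under classroom conditions. Spot serial dilutions of the reporter and wild type on 0, 0.5, 1, 2 and 3 mM, borrowing space at 30°C to check the batch with wild type. Note colony sizes at equal times, continue incubating, and divide dilution-corrected counts on drug by those without. Adopt the highest concentration giving dependable single colonies, provided that passage on it produces red descendants on drug-free medium in clear excess of an untreated control.

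This rehearsal is necessary because the limited evidence establishes no tolerated, curative dose at 22°C. Should none emerge, demonstrate curing by transient Hsp104 overexpression. Bare plates should never be presented as showing that yeast needs Hsp104 in the cold.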